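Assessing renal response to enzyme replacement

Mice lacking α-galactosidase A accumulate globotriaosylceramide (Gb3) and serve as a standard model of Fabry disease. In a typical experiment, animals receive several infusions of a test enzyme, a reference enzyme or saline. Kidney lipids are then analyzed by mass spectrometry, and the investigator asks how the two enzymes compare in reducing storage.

Kidney Gb3 behaves as two pools. The non-hydroxylated pool shrinks with treatment, whereas a similarly sized pool with one or two extra ceramide hydroxyls persists. Even a highly effective enzyme therefore leaves about half the total, and large differences in the responsive pool become small differences overall. Enzymes should be compared on the non-hydroxylated pool.

The assay must nevertheless capture all three classes, spanning saturated and unsaturated acyl chains of about 16 to 26 carbons. Masses rise by 15.9949 Da per hydroxyl from the ordinary species, such as d18:1/16:0 at a neutral mass of 1023.67. Either targeted transitions or high-resolution positive-ion scans are suitable (protonated ions, m/z 750–1600, 2 ppm tolerance). When sodium adducts are monitored, a potassium adduct can be mistaken for a hydroxylated species only 0.021 Da away.

Pooled extracts from saline and treated animals define the species list, and structure determines class membership before groups are examined. Each species is quantified against the internal standard and normalized to protein, and every animal receives three class sums.

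The primary result is R = exp(mean ln N for test − mean ln N for reference), where N is an animal's non-hydroxylated sum. Its confidence interval is calculated on the log scale and transformed back. Percent remaining, 100 × treated/saline, accompanies it for each class and the total, showing how much substrate is still stored.

Three checks follow. Hydroxylated classes should remain close to saline values, and an exception deserves reporting. Hydroxylation should explain the response better than chain length or unsaturation. Finally, wild-type kidney shows the normal baseline, and enzymes that both reach it can be ranked only at a lower dose.

The supporting evidence is narrow, and the improvement in ranking remains a mathematical expectation. These checks are especially necessary in females, humans, prolonged treatment and other therapies. Persistence may reflect either poor hydrolysis or poor access to cells. Mouse heart and liver lack the resistant pool, so totals suffice there.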